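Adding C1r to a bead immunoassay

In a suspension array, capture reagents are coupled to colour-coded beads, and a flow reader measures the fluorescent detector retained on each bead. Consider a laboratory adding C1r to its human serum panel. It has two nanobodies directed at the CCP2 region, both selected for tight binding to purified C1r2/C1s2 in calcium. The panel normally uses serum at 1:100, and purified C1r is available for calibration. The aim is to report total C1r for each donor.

The customary approach is to retain the buffer in which the binders performed well, but its calcium stabilises the C1 complex that holds nearly all serum C1r. Within this assembly of C1q, C1r and C1s, the CCP2 epitopes are probably obstructed, whether the capture surface is a bead or a well. Affinity for the tetramer does not establish access to whole C1. Nor is dilution dependable, even when an equilibrium calculation predicts dissociation.

The complex should therefore be dismantled by chelation. Dilute serum 1:100 in calcium-free PBS containing 5 mM EDTA, 0.05% Tween-20 and 0.5% BSA. Make subsequent dilutions and calibrators in this buffer, incubate with the beads, wash, and add detector. Any measurement of intact C1 or its activity needs a separate aliquot without EDTA.

Support for this treatment is limited and comes from plate assays, so verify it on beads. EDTA should raise the serum signal without similarly raising that of purified C1r. Quantification also requires agreement across dilutions, because a spike may be recovered while native C1r remains concealed.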